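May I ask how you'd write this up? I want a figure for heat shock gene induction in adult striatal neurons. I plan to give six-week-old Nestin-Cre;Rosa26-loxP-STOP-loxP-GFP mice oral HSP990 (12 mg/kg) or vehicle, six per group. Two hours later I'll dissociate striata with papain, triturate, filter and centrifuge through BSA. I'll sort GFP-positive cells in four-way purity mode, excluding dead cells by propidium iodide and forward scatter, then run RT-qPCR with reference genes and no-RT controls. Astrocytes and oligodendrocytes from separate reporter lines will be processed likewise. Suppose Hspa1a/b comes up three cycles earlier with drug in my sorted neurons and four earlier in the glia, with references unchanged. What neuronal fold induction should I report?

Three cycles corresponds to about eightfold induction, assuming efficient amplification, but whose RNA it represents depends on what reaches the tube.

The label originates in development. Nestin-Cre acts in neural progenitors, permanently removing the STOP cassette, so their descendants express GFP whether they become neurons, astrocytes or oligodendrocytes. GFP therefore does not identify neurons in these mice.

Dissociation probably skews the mixture further. Adult striatal neurons lose their processes and often die during trituration, so the viability and scatter gates tend to favour surviving glia. Purity mode ensures only that sorted events are GFP-positive, and stable reference genes say nothing about cell identity.

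This mixing is large enough to change the answer. The glia show about sixteenfold induction. If they supplied roughly half of the baseline Hspa1a/b RNA in the sorted sample, the total would rise about eightfold with no neuronal induction at all. Such a glial share is entirely plausible, although a real neuronal response is also compatible with the data.

No neuronal fold induction should be reported from this sort. The result can be described as approximately eightfold induction in GFP-positive, Nestin-lineage striatal cells, a mixed population probably rich in glia. Measuring Rbfox3, Ppp1r1b, Aldh1l1 and Mbp in the existing RNA would indicate its composition. A neuronal figure requires neuron-specific measurement, such as sorted NeuN-positive nuclei from rapidly frozen striatum, or Hspa1a/b in situ hybridisation with a neuronal marker.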